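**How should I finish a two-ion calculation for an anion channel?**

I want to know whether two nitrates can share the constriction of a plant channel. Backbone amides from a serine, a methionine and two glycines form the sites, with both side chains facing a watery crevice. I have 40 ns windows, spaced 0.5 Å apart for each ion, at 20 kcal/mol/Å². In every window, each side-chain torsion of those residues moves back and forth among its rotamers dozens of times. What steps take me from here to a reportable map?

Data like yours arise when springs hold the ions near chosen depths while everything else moves freely. Each window yields a biased distribution of ion positions, and WHAM removes the known biases and joins the pieces. The result is an equilibrium map provided that the other relevant motions average out within each window.

At sites made of backbone groups, that condition can fail. A side chain pointing away from the ions can influence its own amide, and if it switches only occasionally, the windows contain accidental rotamer mixtures that may hide a bound state. That calls for a restrained map per rotamer and torsional profiles at fixed occupancies. Your lining side chains, however, switch dozens of times in every window. Their populations already adjust to each ion arrangement, so you can use the ordinary analysis without dihedral restraints.

1. Remove the start of each window, up to the point where ion coordination and local hydration have settled.
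2. Histogram both axial positions and check that neighbors overlap in both directions. Fill any gaps with extra windows.
3. Run two-dimensional WHAM on the whole set at the simulation temperature. Check whether your simulation and analysis programs both include the factor of one half in the spring energy.
4. Convert the unbiased probability using W(z₁, z₂) = −kT ln P(z₁, z₂), and set the zero at a stated, well-sampled arrangement.
5. Estimate errors by bootstrapping blocks longer than the correlation time. Compare maps from the first and second halves of the data, and run longer if they differ beyond those errors.
6. Locate the region where both sites are filled, and measure the lowest barrier leading out of it.

If that region is a basin clearly deeper than your error bars, report the nitrate pair as locally stable, along with its free energy relative to your reference.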